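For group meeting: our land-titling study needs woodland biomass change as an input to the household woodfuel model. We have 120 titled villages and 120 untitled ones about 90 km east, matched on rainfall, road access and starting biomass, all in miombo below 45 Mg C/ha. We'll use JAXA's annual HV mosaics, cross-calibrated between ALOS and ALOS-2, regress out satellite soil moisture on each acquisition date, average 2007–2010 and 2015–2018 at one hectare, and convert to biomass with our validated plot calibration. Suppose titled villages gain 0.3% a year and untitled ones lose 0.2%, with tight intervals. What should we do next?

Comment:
Before this goes into the woodfuel model, we should ask how large it is in the radar's own terms. A gap of 0.5% a year over eight years is about 4% of biomass, under 2 Mg C/ha here, and probably only a tenth or two of a decibel in HV. Quite small artefacts could supply that.

Saturation is an unlikely culprit, because L-band still responds to biomass in woodland this sparse. The switch from ALOS to ALOS-2 could shift the absolute trends, but any uniform error left after cross-calibration should largely cancel between groups with matched starting biomass. Soil moisture would be a serious worry had we not corrected it by date, although a coarse surface product will leave some canopy wetness and leaf flush unaccounted for.

That leftover matters because of how the mosaics are assembled. They provide continuous coverage by joining strips roughly 70 km wide, acquired on different days, and brightness adjustments at the joins can add offsets of their own. With our groups 90 km apart, titled and untitled villages probably sit mostly in different strips. Each strip's calibration and weather error is then shared by nearly a whole group. Averaging four years reduces it, but adding villages does not, and intervals that treat 240 villages as independent would look tight regardless. Our plot calibration shows that backscatter tracks biomass, without establishing that two strips stay aligned to a tenth of a decibel over a decade.

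So we'll hold the numbers back and use the date layers to map villages to acquisitions. Then we'll run the identical pipeline on undisturbed woodland of similar biomass within each group's strips, and re-estimate village change against those references, with uncertainty assessed by acquisition. If the references show the same east–west gap, we cannot credit it to titling. If the village contrast survives, it goes into the model. The effect may be real, but we are fairly sure the present intervals overstate what we know.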